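A rule that describes the usual specimen will throw out real ones that are faint or odd.

Biologists locate nucleosomes, the spools on which DNA is wound, by digesting exposed DNA and keeping pieces of the expected length. Fragile spools yield shorter pieces, which are discarded, so occupied stretches appear bare.

Fly geneticists seek mutants by looking for missing DNA where a mobile element has jumped out. Some true mutants look normal there, possibly because their damage is small and distant. Both searches lose cases before anyone examines them.

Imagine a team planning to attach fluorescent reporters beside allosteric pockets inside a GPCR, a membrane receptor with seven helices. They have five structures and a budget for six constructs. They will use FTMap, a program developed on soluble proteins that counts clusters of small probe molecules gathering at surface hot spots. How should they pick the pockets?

Their equivalent of the expected length or missing DNA is the conventional minimum of 16 clusters. It would exclude around two in five real interior sites, which would never receive a reporter.

That minimum does not transfer to these receptors, where potent compounds bind hot spots with 7 to 13 clusters. Competition among pockets for probes is probably part of the reason. The team should compare pockets within each structure, and keep the top three from FTMap and from its companion program, FTSite. They should also total neighbouring hot spots in a single cavity and rank again before discarding it. A pocket that passes in any of the five structures belongs on their shortlist.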